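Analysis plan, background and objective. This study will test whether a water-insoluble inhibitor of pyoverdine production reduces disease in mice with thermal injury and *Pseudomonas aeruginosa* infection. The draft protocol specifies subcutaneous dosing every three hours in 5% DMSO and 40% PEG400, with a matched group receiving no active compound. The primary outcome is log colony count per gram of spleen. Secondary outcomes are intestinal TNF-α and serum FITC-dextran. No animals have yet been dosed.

The repeated 40% PEG400 injections deliver an excipient at a strength that inhibits *P. aeruginosa*. Combined with DMSO, it can reduce all three outcomes despite distant injection. No statistical adjustment can retrieve a drug effect once the controls have little disease left, so the formulation will be settled first.

**Vehicle selection.** We will begin with 10–20% w/v aqueous sulfobutylether-β-cyclodextrin. Growth curves will compare it with medium alone at equal nutrient levels. An infected pilot will then compare it with equal-volume saline under the planned route and schedule, since evidence on the inertness of alternatives is limited.

**Acceptance rule.** For each outcome, the vehicle-minus-saline difference must be small relative to the anticipated drug effect. We will fix that margin beforehand and judge it by confidence intervals, because a nonsignificant difference does not establish inactivity.

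**Main analysis.** Drug minus vehicle will estimate efficacy, and vehicle minus saline will be reported alongside it.

**Contingency.** If DMSO or PEG cannot be avoided, we will minimize cumulative exposure, recalculate group sizes for the diminished effect, and treat a null result cautiously.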